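Can a molecule be in exactly the right place and still go unrecorded? In BioID, an enzyme marks nearby proteins with biotin, but some take up the mark poorly, possibly because few of their lysines are exposed. A close partner can then be missing from the blot.

It happens under the microscope too. When autophagy stalls in plant roots, certain proteins lose their bright foci and appear free, although fractionation finds them on membranes. Possibly those membranes are too tiny to outshine the background. In both methods, being there is only part of what it takes to be detected.

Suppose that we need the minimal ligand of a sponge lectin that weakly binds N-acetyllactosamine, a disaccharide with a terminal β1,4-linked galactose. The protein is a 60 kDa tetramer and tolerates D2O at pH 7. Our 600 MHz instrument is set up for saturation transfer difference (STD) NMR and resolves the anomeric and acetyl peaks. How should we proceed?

Reading the motif off one spectrum would again confuse being there with being detectable, and so undercount contacts. A resolved proton near the protein is our counterpart of a markable site or a bright focus. An inner sugar bound through hydroxyls, beside overlapped protons, could be wrongly discarded.

Signals from the terminal sugar alone do not prove it sufficient. In sialyllactose, the adjacent residue can be silent even at the linkage proton, yet form about 30% of the interface and be required. For this lectin that is only a suspicion, to be checked as follows.

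1. Prepare the parent, its β1,3 isomer lacto-N-biose, and methyl β-galactoside separately, at 2 mM with 25–50 µM protein.
2. Saturate for 2 s at 285–288 K, recording overlapped protons as undetermined.
3. Accept galactose as sufficient if all three bind. If only the parent binds, provisionally include the inner sugar and linkage.
4. Confirm by competition, and report negatives as no detectable binding at 2 mM.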